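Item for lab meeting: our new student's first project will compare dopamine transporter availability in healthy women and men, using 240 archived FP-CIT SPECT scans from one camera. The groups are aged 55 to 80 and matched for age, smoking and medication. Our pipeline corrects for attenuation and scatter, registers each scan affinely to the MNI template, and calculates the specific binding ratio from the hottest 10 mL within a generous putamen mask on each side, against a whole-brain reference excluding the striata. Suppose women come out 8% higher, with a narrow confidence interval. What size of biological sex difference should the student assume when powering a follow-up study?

My first impulse is to use 8%, shaded down a little. That assumes the groups are comparable, that the estimate is precise, and that the ratio means the same thing in both sexes. Matching and a single camera largely settle the first, and the interval settles the second. Attenuation and scatter correction remove the obvious effects of head size on counts, but I still need to follow the geometry.

A putamen is only about 4 to 5 mL, so the hottest 10 mL collects the structure plus much of its blurred signal. The ratio therefore behaves roughly like total specific binding divided by the volume sampled. That volume is fixed in template space. Women's heads are on average around a tenth smaller by volume, so affine registration enlarges them more while ordinarily preserving voxel intensities. Ten template millilitres then represent about a tenth less real tissue in a woman. With identical total putamen binding, she could come out higher by about the whole observed difference.

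Could that still be a real difference in density? If the putamen shrank in exact proportion to the head, equal density would give similar ratios, with women slightly lower because smaller structures suffer more from blur. But as I recall it, putamen volume scales less than proportionally, so smaller heads end up with larger putamina in template space, filling more of the 10 mL even at equal density. These effects oppose each other, and I cannot get their balance from the facts given. Either way, the measurement depends on head size, and a narrow interval does nothing to separate that from sex.

Powering on 8% thus carries a serious risk of chasing a size effect, and the sex difference independent of size could be near zero. I would give the student no figure yet. They should refit the existing data with the affine volume scaling factor as a covariate, checking its slope within each sex, and power on the conservative end of the adjusted difference. If that includes zero, they should use the smallest difference worth detecting.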